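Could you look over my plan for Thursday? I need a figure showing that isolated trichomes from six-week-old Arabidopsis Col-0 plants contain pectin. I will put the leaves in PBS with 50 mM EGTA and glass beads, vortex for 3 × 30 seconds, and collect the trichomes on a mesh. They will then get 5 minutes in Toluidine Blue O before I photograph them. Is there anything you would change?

The usual approach is a 5-minute stain, and its weakness is that it can make pectin seem to be missing from trichomes released by gentle stirring. Going by visual inspection alone, most of those are still faint at 5 minutes, and they turn pinkish purple by about an hour. Such preparations need the longer stain and a Ruthenium Red cross-check before anyone interprets their paleness.

Your trichomes will be vortexed, however, and most Col-0 trichomes released that way color within 5 minutes. Your plant age and buffer also fit the conditions under which the short stain works, so I would keep your plan.

1. Vortex for the three 30-second bursts, then collect and rinse the trichomes.
2. Stain them for 5 minutes and wash away the free dye.
3. Photograph several fields under the same brightfield settings, so that the figure represents the whole preparation.

Expect most of the trichomes to be pinkish purple, and read that color as pectin staining in the ordinary way. Go ahead on Thursday with 5 minutes.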